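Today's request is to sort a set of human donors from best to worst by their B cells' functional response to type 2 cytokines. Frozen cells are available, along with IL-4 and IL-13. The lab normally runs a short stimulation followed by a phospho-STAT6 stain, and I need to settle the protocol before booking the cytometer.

I need an outcome beyond phosphorylation, because donors rich in a shortened IL-13Rα1 isoform can activate STAT6 well yet induce its targets poorly. I will give isolated B cells cytokine, starting at 20 ng/mL, and keep untreated wells alongside. The next day I will measure the percentage of live B cells bearing CD23 in both and rank on the difference. Our usual stain becomes a secondary check. IL-4 can bypass this receptor, and the evidence there is thinner, so I will check how far the readouts disagree for each cytokine.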